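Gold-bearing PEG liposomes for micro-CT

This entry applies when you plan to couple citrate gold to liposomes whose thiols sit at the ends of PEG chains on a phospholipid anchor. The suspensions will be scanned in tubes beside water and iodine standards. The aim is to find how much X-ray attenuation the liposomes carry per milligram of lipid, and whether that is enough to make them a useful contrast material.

Establish attachment before scanning, because free and bound gold attenuate X-rays alike. Negative DOPC vesicles with 10% of the thiol lipid DPSH and 2% anionic fluorescent lipid repel roughly 12 nm citrate gold, and bind it once made positive. Thiols on PEG may behave differently, so be ready to reverse the charge, but test first.

1. Measure the liposomes' zeta potential. Common PEG phospholipids are anionic, so the membrane may be negative even when its main lipid is neutral.
2. Record dynamic light scattering and absorbance for liposomes and gold separately. These are your references.
3. Mix a small unmodified batch. As a starting ratio, add 100 µL of 3 mg/mL liposomes in 10 mM Tris to 220 µL of colloid at about 1 mM gold atoms. Stir at 350 rpm for 2 h at room temperature.
4. Compare Z-average diameters, because the main peak can enlarge even when coupling fails. Require an increase over bare liposomes, polydispersity around 0.2 or less, and no free-gold peak. For 12 nm gold, 15–45 nm is a rough guide to the increase. If the plasmon band also shifts to the red, keep simple mixing.
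5. If gold remains free, try 25% of the cationic lipid DOTAP by mass, in place of part of the main lipid, to remove the repulsion. Extrude through 100 nm pores, confirm a positive zeta potential, and repeat steps 2–4 at the same lipid-to-gold ratio.
6. If a positive product is unacceptable, try acid instead. Bring DOTAP-free liposomes at 9 mg/mL to a positive zeta potential with 1 M HCl. Add 100 µL per 220 µL of gold, as 50 µL portions every 3 min. Stir for 2 h and dialyze overnight against 1 L of 10 mM Tris at 6 °C. Repeat step 4 carefully, since acid aggregates gold on its own and this route has little support beyond light scattering.
7. Run thiol-free PEG liposomes before reporting covalent coupling, because DOTAP or acid might make gold stick without sulfur.
8. Scan the simplest preparation that passes step 4.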